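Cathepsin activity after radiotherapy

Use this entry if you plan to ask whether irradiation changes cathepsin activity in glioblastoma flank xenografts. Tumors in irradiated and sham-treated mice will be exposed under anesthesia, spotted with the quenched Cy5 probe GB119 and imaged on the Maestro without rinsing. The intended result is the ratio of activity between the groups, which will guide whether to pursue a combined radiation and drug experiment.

Above all, give intact and activated probe separate reference spectra. Activation on tumor shifts GB119's emission as well as brightening it, so a single Cy5 spectrum could blend leftover probe into your treatment ratio. Support for the shift amounts to one example of unmeasured size, which is why step 7 checks its importance.

1. Record untreated tissue and the stage, because both contribute background. Excite at 575–605 nm, use a 645 nm emission filter and collect 630–850 nm in 10 nm steps.
2. Apply 2–3 µl drops of 10 µM probe. Build the intact reference from skin imaged immediately, before much can activate, together with probe in a tube. Never substitute inhibited tumor, which may hold some activated probe.
3. Take the activated reference from tumor at about 30 minutes, when activation peaks. Subtract autofluorescence from both references so that they describe the probe.
4. Unmix intact probe, activated probe, tissue and stage, using the same references for both groups. Calculate the ratio from the activated component only. Normal tissue should stay low.
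5. In each group, give a separate tumor site probe plus a 100-fold excess of GB111-NH2. Suppression shows that the signal depends on the enzyme. It does not explain the shift, which could come from the probe's surroundings, in which case intact probe inside tissue might be scored as activated.
6. Read every site at the same time after application and in the same wash state. Rinsing removes a little over half the activated signal from live flank tumors and could pass for a radiation effect.
7. Reanalyze tumor, normal and inhibitor sites without the intact component, since its benefit is unproven. If little changes, report the ratio from one dye spectrum with baseline subtraction. Otherwise, report it from the activated component. Keep the inhibitor control either way.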